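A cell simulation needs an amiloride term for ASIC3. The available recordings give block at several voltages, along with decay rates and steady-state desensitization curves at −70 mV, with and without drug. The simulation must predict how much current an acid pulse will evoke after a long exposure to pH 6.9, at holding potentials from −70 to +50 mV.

Give the desensitization shift its own measured voltage dependence before running the simulation. Making only block depend on voltage can exaggerate the shift at +50 mV roughly fivefold, leaving far too many simulated channels available at pH 6.9. Amiloride in the outer pore probably hinders desensitization, so expelling it removes that protection too.

Record paired control and drug curves at both voltage extremes, keeping calcium and internal solution constant. Step from pH 8 to each conditioning pH for 20 seconds, or longer if equilibration requires it, then test at pH 6 without drug. Use 0.05–0.1 unit spacing near the control midpoint. Fit availability as 1/[1 + 10^(n(pH50 − pH))], with a free slope, and evaluate each fit at pH 6.9.

Check decay separately, since its slowing should persist at positive voltage. Do not justify a constant shift by its loss in extracellular mutants, which may simply desensitize abnormally. Evidence for intermediate voltages is thin, so record some before trusting an interpolation.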